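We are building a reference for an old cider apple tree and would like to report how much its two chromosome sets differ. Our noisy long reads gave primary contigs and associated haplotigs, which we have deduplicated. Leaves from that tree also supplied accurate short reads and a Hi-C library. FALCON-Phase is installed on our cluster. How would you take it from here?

Sequence unique to one haplotype has nothing to align to on the other. When it lies at a haplotig's end, default FALCON-Phase placement cuts it off, making your tree's chromosomes look too similar. Change the script that writes placements so every placed haplotig runs from zero to its full length, with the alignment still locating it on the primary. After phasing, check that both phases together contain nearly all the heterozygous read k-mers present beforehand. Measure divergence between unzip-style haplotigs and phased primaries, because pseudohaplotypes look identical wherever a haplotig is lacking.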